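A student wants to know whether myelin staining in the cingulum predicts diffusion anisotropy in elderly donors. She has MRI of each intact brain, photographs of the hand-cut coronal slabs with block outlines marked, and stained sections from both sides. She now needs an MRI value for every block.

**1. Why might fitting each photograph as one smooth sheet corrupt her correlation?**

During dissection the fissure widens or narrows, and the hemispheres apparently slip front to back. One stroke can therefore expose different MRI depths on either side. A single sheet smooths over that step, pairing medial stains with the wrong voxels.

**2. How should she find the right voxels?**

She should register each photograph twice, once per 3D hemisphere mask. Each run proceeds through rigid, affine and in-plane fits, then optimizes all three displacement components together at about 32 control points. Depth shifts can reach 6 to 7 mm, so a 3 mm cap is too tight. She then combines the runs as T = wT_left + (1 − w)T_right, fading w from one to zero across the midline.

**3. What remains before she extracts anisotropy?**

Sections come from below the photographed face, so she should refine each linearly against MRI within about 2 mm of depth. She should also measure error at independent landmarks, because blending has been judged only by eye.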